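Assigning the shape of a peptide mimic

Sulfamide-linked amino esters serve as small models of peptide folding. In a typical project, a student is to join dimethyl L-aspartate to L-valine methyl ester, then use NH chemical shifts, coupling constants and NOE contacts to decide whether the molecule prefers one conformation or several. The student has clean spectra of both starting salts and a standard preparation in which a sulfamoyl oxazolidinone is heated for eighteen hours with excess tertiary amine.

Prepare the sample by a route in which heat and base never meet. The standard preparation can deliver two diastereomers, probably through reversible removal of the α-protons. Their doubled signals are easily read as two slowly exchanging conformers, or dismissed as contamination, and either reading undermines the folding model.

The second set need not be small. For independent inverted fractions p and q, its share is p(1−q) + q(1−p). Inverting a tenth of each centre puts nearly a fifth of the sample in that set, and full scrambling makes the sets about equal. An acid wash leaves this mixture intact, as a silica plug usually does.

Begin instead by making the sulfamoyl chloride. The aspartate hydrochloride, about 2 M in acetonitrile, is held between 60 °C and reflux for 24 hours with 3.3 equivalents of sulfuryl chloride. Base is omitted and the acidic gases are trapped. After evaporation, the residue is stirred with ether for an hour, and the filtered solution is concentrated.

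The crude chloride is taken directly into dichloromethane, at about 0.14 M, with 1.1 equivalents of valine ester hydrochloride. Triethylamine goes in last, with ice cooling. Start with 1.3 equivalents and add more cold if the reaction stalls, since complete neutralization requires about 2.1. Thirty minutes at room temperature is followed by washing with 1 M hydrochloric acid and brine, then chromatography.

Before interpreting any NOE, inspect crude and purified material for close pairs of α, β and carbonyl carbon signals. Quantify by resolved methoxy signals or HPLC, and add a reference prepared from D-valine ester. A second set that grows on spiking belongs to the diastereomer.

These checks matter for either route, because the scrambling has been described by only one laboratory and its cause is unconfirmed. Once the sample is shown to be one diastereomer, conformational analysis can begin.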